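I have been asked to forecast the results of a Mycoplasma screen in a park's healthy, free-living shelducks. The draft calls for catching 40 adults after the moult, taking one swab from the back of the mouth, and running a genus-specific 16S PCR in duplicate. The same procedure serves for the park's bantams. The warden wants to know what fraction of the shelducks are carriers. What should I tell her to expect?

The procedure comes with an address built in: it looks where the bacteria live in a different bird. Microbes of one genus need not share a habitat within the body, and if they have another address in the new host, both duplicates will agree on a negative that says little about the animal.

So I really have two numbers to forecast, the fraction of positive mouths and the fraction of carriers. In the bantams, the upper airway is a sensible place to look. In the shelducks, I suspect that it will give few positives, and that the warden could take this to mean few carriers.

My reason comes from their relatives. Wild geese in apparently good health often carry Mycoplasma, but it takes a cloacal swab to show it, and their throats are seldom positive. I can't assign a goose percentage to a shelduck, or even be sure of the direction.

I'll tell her that a low count is plausible and would leave her question open. I'll ask for two separately tested swabs per bird, one oral and one turned gently against the cloacal wall about 1–2 cm in, with an internal PCR control for faecal inhibition. An excess of birds positive only at the cloaca would confirm my suspicion. If she allows just one swab, I'll choose the cloaca, as I would for geese, and label the result by site.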